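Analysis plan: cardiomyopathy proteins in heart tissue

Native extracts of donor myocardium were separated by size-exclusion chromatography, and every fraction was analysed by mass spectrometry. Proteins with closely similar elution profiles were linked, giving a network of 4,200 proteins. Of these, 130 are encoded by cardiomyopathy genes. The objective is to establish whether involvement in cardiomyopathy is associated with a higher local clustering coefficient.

Primary comparator. We will use non-disease proteins with the same functional composition. Contractile and respiratory proteins form dense assemblies whether or not they cause cardiomyopathy, so uniform controls could credit disease with their clustering. Neither measuring every fraction nor equalising degree removes this explanation.

Annotation. We will select several dozen broad Gene Ontology process terms, propagating annotations to ancestors and omitting electronic and physical-interaction evidence. Only annotated network proteins will be analysed. Those linked to cardiomyopathy or related disorders cannot serve as controls.

Construction. Because one protein fills several term quotas at once, whole sets will be optimised. Each begins as a random draw equal in size to the disease set. A random replacement is retained only if it reduces the summed squared differences in term counts. Runs end at zero or after 100,000 proposals, with a plateau confirmed. We will generate 1,000 independently.

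Inference. Clustering quartiles will be ranked against both matched and uniform sets. We will inspect residual mismatch and overlap, then repeat with finer terms. The size of the correction in co-elution networks is uncertain, so both results will be reported.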